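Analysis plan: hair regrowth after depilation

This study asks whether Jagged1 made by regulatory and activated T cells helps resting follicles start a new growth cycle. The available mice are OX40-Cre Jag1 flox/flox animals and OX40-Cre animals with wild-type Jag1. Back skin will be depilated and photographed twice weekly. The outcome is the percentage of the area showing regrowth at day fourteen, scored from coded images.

The primary comparison will be between irradiated, congenically marked, Cre-negative hosts given marrow of either genotype. Depilation will follow confirmation of chimerism at eight to twelve weeks. Intact mutants will be analyzed as combined T cell and keratinocyte knockouts, because OX40-Cre recombines extensively in healthy follicles and epidermis, which could alter regrowth directly. Jag1 deletion there is unverified and will be measured in sorted keratinocytes. Attribution to T cells will require an effect of donor genotype. A deleted band in skin will not exclude a donor unless sorted B cells also show it.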